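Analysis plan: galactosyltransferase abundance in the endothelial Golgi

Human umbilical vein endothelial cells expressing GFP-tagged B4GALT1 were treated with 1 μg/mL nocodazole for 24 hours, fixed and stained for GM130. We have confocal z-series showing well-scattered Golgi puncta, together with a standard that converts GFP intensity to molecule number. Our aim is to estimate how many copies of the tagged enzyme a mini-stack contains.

The denominator will be the number of mini-stacks estimated from object lengths. About half the puncta in such cells may be stable pairs of stacks. With a dimer fraction f and equal content per stack, a per-punctum mean is too high by a factor of 1 + f, or roughly 1.5. A median can land in either population or between them, and watershed splitting may leave pairs intact.

1. We will segment on GM130, so that enzyme abundance does not determine the outlines. Touching pairs will remain single objects.
2. We will record each object's long axis, L, and background-subtracted integrated GFP intensity. Bent objects will be inspected because partners often meet at an angle.
3. We will establish the single-stack length, l, by electron microscopy of parallel cultures, using 0.6 μm provisionally. Fluorescence lengths will come from deconvolved images.
4. Each object will receive a count, n = max(1, round(L/l)), which makes about 0.9 μm the boundary between one stack and two. Counts above two will be reviewed for crowding or incomplete dispersal.
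5. After converting intensity to molecules, we will calculate the primary outcome for each cell as **Σ molecules / Σ n**, using the same objects in both sums.
6. We will report the observed dimer fraction with that outcome.

Evidence for pairing is mixed across laboratories, and the one-half figure rests on one cell type and regimen, so we will test it in our cultures. A subset will undergo super-resolution imaging to distinguish pairs from large single stacks. We will also compare the outcome with a monomer-only estimate. If dimers are not about twice as bright as monomers, we will review the classification and report the classes separately. Finally, we will flag short, doubly bright objects as possible end-on pairs and show how the result changes with l and the segmentation threshold.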